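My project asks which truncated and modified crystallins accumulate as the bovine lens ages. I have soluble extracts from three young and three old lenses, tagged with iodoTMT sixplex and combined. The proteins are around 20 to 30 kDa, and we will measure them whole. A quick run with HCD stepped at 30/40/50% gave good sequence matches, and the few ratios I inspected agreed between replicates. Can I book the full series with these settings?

Before booking, count how many cysteine-containing identifications in that run have all six reporters. It may be only about one in four. Whole proteins break into useful sequence fragments at energies well below those that efficiently release reporters, so good matches and a few consistent ratios say little about coverage.

For the series, follow a CID scan at 25% normalized energy with an HCD scan at 80% on the same precursor. Take the identity from the first and the ratios from the second. You will give up around 30% of identifications, but the share with complete reporters should roughly double, to about 60%.

Estimate your yield by multiplying identifications by the cysteine-containing fraction and then by that share. Accept only proteoforms with a cysteine and six reporters. Any crystallin form without cysteine needs another means of quantification.

Those percentages derive mainly from bacterial proteins on one instrument, and lens proteins could behave differently. Try one injection with the paired scans, repeat the count, and base your booking on that.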